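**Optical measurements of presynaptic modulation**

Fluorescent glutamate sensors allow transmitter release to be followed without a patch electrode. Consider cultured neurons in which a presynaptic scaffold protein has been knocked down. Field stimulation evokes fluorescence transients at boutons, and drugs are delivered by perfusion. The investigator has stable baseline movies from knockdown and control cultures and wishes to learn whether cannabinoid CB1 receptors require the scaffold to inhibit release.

Most investigators would first titrate WIN55,212-2 and take overlapping curves to mean that the scaffold is dispensable. Yet this high-efficacy agonist can retain its potency and maximum despite substantial CB1 dysfunction. The probable cause, receptor reserve, belongs to the synapse and applies whichever instrument measures release.

A sound design adds the endogenous agonist 2-AG (about 0.1–10 µM, extended until both curves flatten) and the partial agonist THC (about 0.01–1 µM). Deliver single stimuli at 0.1 Hz for every ligand. Trains brighten the signal but weaken partial agonist inhibition.

Using peak ΔF/F within the sensor's linear range, calculate 100 × (1 − drug amplitude/baseline amplitude). Fit logistic curves and compare EC50 and maximum between sister cultures. Diminished 2-AG and THC effects indicate impaired CB1 signaling even beside a normal WIN curve, although they do not count receptors. Function should be called preserved only when all three are unchanged.

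Evidence for this dissociation is modest and varies among laboratories, so confirm any optical difference with recordings of synaptic currents.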